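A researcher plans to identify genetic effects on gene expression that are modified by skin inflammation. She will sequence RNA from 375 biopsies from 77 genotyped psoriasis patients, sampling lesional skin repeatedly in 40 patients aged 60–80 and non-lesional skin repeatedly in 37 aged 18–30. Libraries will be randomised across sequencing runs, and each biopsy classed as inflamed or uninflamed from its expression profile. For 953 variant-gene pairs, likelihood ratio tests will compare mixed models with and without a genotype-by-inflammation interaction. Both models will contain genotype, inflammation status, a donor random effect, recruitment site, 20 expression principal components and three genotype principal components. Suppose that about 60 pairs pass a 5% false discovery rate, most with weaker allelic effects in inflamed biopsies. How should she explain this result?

Let's draw who supplies each kind of biopsy. This interaction model works when inflammation varies within donors, or at least between otherwise comparable people. Here, all lesional skin comes from patients aged 60 to 80 and all non-lesional skin from patients aged 18 to 30. Since the expression classes will largely follow lesion status, genotype-by-inflammation is almost the same variable as genotype-by-age-group.

Could the covariates rescue us? The expression components may absorb average age differences, and the donor effect handles repeated sampling, but neither removes an age-dependent allelic slope. Adding age as a main effect fails for the same reason. Adding genotype-by-age leaves us little independent information, because the age ranges never overlap. A few biopsies classed against their clinical label would provide only weak, selected comparisons, and randomising libraries deals only with technical effects.

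How large would the age effect need to be? It need only alter slopes at some dozens of 953 pairs. Roughly half a century changes epidermal turnover, cell composition and accumulated sun damage, all of which could weaken allelic effects. Inflammation could do the same and may well contribute, but the direction of the result cannot tell us its share.

She should report about 60 pairs whose allelic effects differ, mostly being weaker, in older patients' lesional skin compared with younger patients' non-lesional skin. She cannot attribute them specifically to inflammation. To separate the explanations, we would collect paired lesional and non-lesional biopsies from the same donors, ideally in both age groups, and fit both interactions.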